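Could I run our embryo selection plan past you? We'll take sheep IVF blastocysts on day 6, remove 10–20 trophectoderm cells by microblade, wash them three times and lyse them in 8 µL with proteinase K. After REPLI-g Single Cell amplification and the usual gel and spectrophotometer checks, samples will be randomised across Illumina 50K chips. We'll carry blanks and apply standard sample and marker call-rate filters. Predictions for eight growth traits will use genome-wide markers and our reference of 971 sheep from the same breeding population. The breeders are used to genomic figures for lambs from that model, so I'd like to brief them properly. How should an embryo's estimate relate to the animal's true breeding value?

An embryo carries the genome of the lamb it will become, so the same model should give both the same prediction, provided the biopsy is genotyped faithfully. The reference animals come from the same breeding population, so their marker effects apply equally well at either age.

The main risk is allele dropout during amplification, which makes heterozygotes appear homozygous and is invisible on a gel or spectrophotometer. This can be severe with one or two cells, but 10–20 cells supply multiple copies of each allele, making complete loss much less likely. Poor amplifications also tend to have low call rates and be filtered out. Substantial reranking would require errors at many markers, whereas a rough expectation for passing samples is a percent or two at most. Because either allele can drop out, these errors largely cancel across tens of thousands of small marker effects.

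Trophectoderm can also be chromosomally mosaic and differ from the cells that form the lamb. However, a few abnormal cells are diluted within a pooled biopsy, and they still carry the same parental haplotypes over nearly all the genome. This may spoil an occasional sample but should not distort predictions generally.

Breeders can be told that an embryo passing quality control should have an estimate very close to the one it would receive as a genotyped lamb without its own performance records. It should track true breeding value with nearly the same accuracy and no appreciable added bias. With 971 reference sheep, that accuracy is likely to be moderate and to vary by trait, and it will be lower when ranking full siblings, just as for lambs. Higher-ranked embryos should be better on average, although individual true values will fall above or below their estimates.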